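A zebrafish embryo warmed for an hour will later glow if it carries a reporter for the heat shock gene hspb11. Hold it still with anaesthetic during the warming, and the response vanishes, probably because the reporter depends on muscle activity. More generally, a step taken to make a specimen manageable can change the very behaviour being recorded.

Worked case.

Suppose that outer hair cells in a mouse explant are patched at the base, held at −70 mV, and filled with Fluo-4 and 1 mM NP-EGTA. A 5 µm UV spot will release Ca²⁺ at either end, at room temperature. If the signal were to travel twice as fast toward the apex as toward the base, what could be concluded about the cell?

Here too, the means of controlling the specimen operates throughout the response. The pipette corresponds to the anaesthetic, and Ca²⁺ movement to the muscle activity, although the mechanisms differ. The pipette removes native buffers and continually delivers unspent cage, which binds Ca²⁺ and probably weakens signals heading its way. Basal patching can produce a twofold asymmetry by itself, so the result would not establish a preferred direction.

Directionality must be measured in unpatched cells loaded with membrane-permeant esters. Incubate explants for 40 minutes at 37°C in DMEM with 20 µM each of NP-EGTA AM and Fluo-4 AM, plus 250 µM sulfinpyrazone. Rinse three times and flash promptly. Since internal concentrations are now unknown, accept an asymmetry only if it persists among similarly sized responses from the same loading batch.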